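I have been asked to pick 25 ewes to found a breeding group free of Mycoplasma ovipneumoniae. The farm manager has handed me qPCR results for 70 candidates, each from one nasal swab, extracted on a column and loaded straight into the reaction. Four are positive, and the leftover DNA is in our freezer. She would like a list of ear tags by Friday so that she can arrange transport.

I should rerun all 70 extracts neat and at 1:10 before choosing anyone, excluding every ewe with specific amplification in either well. Nasal material can inhibit qPCR despite column cleanup, so those blank wells may conceal several times as many positives as we have found. Relieving that inhibition can outweigh losing nine tenths of the template, though only the rerun will show how much with our kit. Even then I could miss most carriers, and one could infect the group. Transport must wait for nasopharyngeal swabs, tested both ways, which offer more target and less inhibition.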